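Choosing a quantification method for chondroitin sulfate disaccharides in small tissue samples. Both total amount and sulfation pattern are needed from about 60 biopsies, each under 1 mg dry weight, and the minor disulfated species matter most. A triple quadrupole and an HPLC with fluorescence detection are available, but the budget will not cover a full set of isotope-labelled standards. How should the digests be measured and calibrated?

I would use the triple quadrupole with AMAC labelling and reversed-phase MRM, because the minor disulfated species need its sensitivity and selectivity.

Weigh the dried biopsies, digest with pronase, clean up by anion exchange and desalt. Digest overnight at 37 °C with 10 to 20 mU chondroitinase ABC in ammonium acetate, remembering that this includes dermatan sulfate. Dry, add 10 µL of 0.1 M AMAC in 17:3 DMSO/acetic acid, then 10 µL of fresh 1 M sodium cyanoborohydride in a hood. Incubate for two hours at 45 °C in the dark.

Calibrate all eight disaccharides individually with unlabelled standards derivatised alongside, since responses differ substantially. Add one internal standard to everything before labelling, such as the unnatural disaccharide I-P. Check a labelled blank containing only I-P, since any N-acetyl impurity would share the mass of your disulfated species and could interfere if it co-elutes. Compare slopes in solvent and pooled digest, and use matrix-matched calibration if they differ by more than about 15%. Separate the isomers chromatographically, and watch for disulfated species losing sulfate in the source and appearing in monosulfated channels.

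Sum the disaccharides for total per mg, and report the pattern as mole percent. Pilot on spare tissue, then randomise the biopsies with process blanks and a pooled QC every ten injections.

Fluorescence responds nearly equally across species, so it is useful for checking standard concentrations and totals. It becomes the simpler choice if your pilot shows clean disulfated peaks above ten times the noise.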